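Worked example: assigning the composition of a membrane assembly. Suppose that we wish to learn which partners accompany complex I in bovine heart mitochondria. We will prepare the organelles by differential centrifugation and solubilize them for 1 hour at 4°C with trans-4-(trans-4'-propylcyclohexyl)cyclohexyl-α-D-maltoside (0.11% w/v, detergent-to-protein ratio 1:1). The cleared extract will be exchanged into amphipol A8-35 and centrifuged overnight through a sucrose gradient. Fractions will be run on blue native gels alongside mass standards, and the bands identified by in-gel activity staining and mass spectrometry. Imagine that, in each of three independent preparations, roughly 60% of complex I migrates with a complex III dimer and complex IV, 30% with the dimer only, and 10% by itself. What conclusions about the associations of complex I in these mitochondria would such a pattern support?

I am looking at particles that have survived extraction, amphipol exchange, a night in sucrose and electrophoresis, so I first ask whether those steps could have shaped the pattern. The maltoside could loosen weak contacts, and complex IV is the partner most easily shed. Could the 30% and 10% classes be fragments of the largest assembly? Some could be, and repeat preparations would reproduce any such loss. But this is a mild detergent, used cold at a low ratio to protein and then replaced by amphipol. With 90% of complex I still holding its dimer and two thirds of those particles retaining complex IV, disruption is evidently limited. Even if every smaller species were a fragment, the partners would be the same, and I would merely have underestimated how often they associate.

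To overturn the assignment, I would need the opposite artefact, in which unrelated complexes stick together or happen to comigrate. That would have to account for most of the complex I. Random aggregation should give smears and assorted sizes, while free complexes III and IV are much too small to run at these positions. Discrete bands of the appropriate mass, surviving two separations and identified by activity and mass spectrometry, make that explanation unlikely.

I would therefore conclude that most complex I in these mitochondria belongs to supercomplexes with dimeric complex III, and that the predominant recovered form also contains complex IV, making it the respirasome, I–III₂–IV. About 90% of the recovered complex I accompanies III₂, and about 60% accompanies both partners. I would report 60:30:10 as the distribution in the extract, since the smaller forms may include both native species and some breakdown products. The pattern establishes composition, without showing that association channels substrates or speeds respiration.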